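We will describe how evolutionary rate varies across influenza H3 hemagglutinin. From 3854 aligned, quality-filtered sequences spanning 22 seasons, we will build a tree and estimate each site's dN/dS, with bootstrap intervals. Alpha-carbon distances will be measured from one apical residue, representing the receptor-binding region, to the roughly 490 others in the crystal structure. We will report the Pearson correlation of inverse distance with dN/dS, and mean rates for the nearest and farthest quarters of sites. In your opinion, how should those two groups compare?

The dN/dS ratio was developed for substitutions between diverged lineages, and it relies on enough changes having passed through selection. Densely sampled influenza includes transient, mildly deleterious variants, which can inflate estimates at constrained sites. However, 22 seasons of rapid lineage turnover supply substantial divergence, and averaging roughly 120 sites per quarter suppresses noise. This effect should soften the contrast without erasing it.

Using one reference residue also assumes that its position is meaningful. For the correlation to be arbitrary, distant reference points would have to perform equally well. Hemagglutinin is elongated, with a variable, antibody-exposed head at one end and a conserved fusion stalk at the other. Other apical residues should therefore give similar correlations, whereas stalk references should give weak or negative ones. The gradient belongs to the region, although it cannot single out the chosen residue or receptor binding as its cause.

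The nearest quarter should have clearly higher mean dN/dS than the farthest, plausibly by severalfold as a rough estimate, with a moderate positive correlation between inverse distance and rate. The near group will be heterogeneous, mixing fast antigenic sites with conserved receptor contacts and buried residues, so its mean may remain below one. The far group should be more uniformly slow.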